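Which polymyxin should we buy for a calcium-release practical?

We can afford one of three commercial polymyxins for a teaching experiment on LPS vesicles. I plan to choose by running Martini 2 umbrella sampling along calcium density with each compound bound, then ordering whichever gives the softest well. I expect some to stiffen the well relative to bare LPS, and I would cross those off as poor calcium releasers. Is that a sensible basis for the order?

You could end up ranking how readily each simulated patch freezes. In Martini 2 Ra-LPS/POPE, calcium depletion immobilizes ions, core sugars and water, and less depletion is needed with colistin present. This is probably why colistin makes the well about twice as stiff. One colistin slightly softens it in CHARMM36, although both resolution and parameters differ. For your other compounds and lipids, that is a reason to check.

In every window, calculate the mean lipid A phosphate RMSF, √⟨|x − ⟨x⟩|²⟩. Plot it against calcium density alongside the value for unbiased, peptide-free membrane. For fitted windows and those with low RMSF, average headgroup water density over equal intervals and look for sharp spots. Good histogram overlap cannot replace this.

Treat any ranking that involves frozen windows as confounded. Refitting where all systems remain mobile is worth trying, though there may be no such range. Keep all three compounds on your shortlist until another force field confirms which way they shift the profile.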